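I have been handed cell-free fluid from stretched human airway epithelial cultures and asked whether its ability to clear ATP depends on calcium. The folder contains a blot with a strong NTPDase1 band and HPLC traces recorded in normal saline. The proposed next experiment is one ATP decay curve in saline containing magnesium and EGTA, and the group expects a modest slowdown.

I can't predict a mixture from its strongest band. With enzymes released from bladder lamina propria, where NTPDase1 is also prominent, this buffer accelerates ATP loss but stops ADP breakdown, so ADP piles up. Reports elsewhere are mixed, so I must check our fluid.

I'll give ATP and ADP their own reactions, using 2 µM etheno-substrate and identically washed enzyme, and compare both ions against magnesium with 5 mM EGTA. Plotting each species as a percentage of total etheno-purines over an hour will give me a separate answer for each step.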